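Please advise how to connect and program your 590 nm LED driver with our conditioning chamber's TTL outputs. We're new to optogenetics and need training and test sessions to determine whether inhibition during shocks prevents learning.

Connect the chamber's TTL output and ground to the driver's trigger input, select external trigger mode, and set the current within the LED's rating. I'm not the manufacturer, so check both manuals: most drivers expect 5 V, and 28 V chamber outputs need an adapter.

Program continuous light from 1 s before each shock until 1 s after, aiming for 5 to 10 mW measured at the fiber tip for halorhodopsin. Verify timing without an animal.

For mice, start with a 3 minute baseline and three 30 s tones, 90 s apart, each ending with a 2 s, 0.5 to 0.7 mA shock. Without light or shock, measure freezing in that chamber at 24 hours and to tones in a new context at 48 hours. Include identically illuminated fluorophore-only controls and, ideally, opsin mice illuminated between trials.

In some circuits, recall needs the inhibition repeated. Check yours with 2 minutes light off, 3 on, 2 off in the training and a novel context, counterbalanced. Light-evoked freezing in either suggests they learned, if absent in opsin mice shocked without light.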